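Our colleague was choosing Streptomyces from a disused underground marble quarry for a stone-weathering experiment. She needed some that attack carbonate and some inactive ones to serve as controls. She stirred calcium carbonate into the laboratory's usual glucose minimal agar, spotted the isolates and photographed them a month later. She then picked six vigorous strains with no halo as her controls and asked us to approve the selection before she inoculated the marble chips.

The six strains cannot yet be accepted as controls, because none has been tested on minimal agar without sugar. Glucose can prevent clearing by cave Streptomyces on this base, even though it encourages clearing on dilute nutrient agar. A vigorous colony with no halo could therefore prove active on bare marble. Whether quarry isolates respond like cave isolates is uncertain, but the habitat is similarly poor in carbon, and paired plates will show her.

She should make a base of 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 10 g agar and 2 g CaCO₃ per litre. One half, left without sugar, provides the main test. The other half receives 5 g/l glucose to catch strains that depend on it. Spare incubator space can go to 1:100 nutrient agar containing 2.5 g/l CaCO₃, first with 2 g/l glucose and then, at lowest priority, without it.

The whole collection should go onto each medium for four weeks at 28°C, with uninoculated plates for comparison. Each spot needs one score for growth and another for clearing, so that failure to grow is not mistaken for inactivity.

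Her summary should give the proportion clearing each medium, plus the proportion clearing any of them as a minimum estimate. Setting the number active only without glucose against the number active only with it will reveal the direction of the effect. She should also name asparagine as the nitrogen source, since recipes based on ammonium can turn acidic during growth.

She can then choose controls from strains that grow but never clear, labelling them as having no detectable dissolution on those particular media. Their behaviour on marble will still need to be measured.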